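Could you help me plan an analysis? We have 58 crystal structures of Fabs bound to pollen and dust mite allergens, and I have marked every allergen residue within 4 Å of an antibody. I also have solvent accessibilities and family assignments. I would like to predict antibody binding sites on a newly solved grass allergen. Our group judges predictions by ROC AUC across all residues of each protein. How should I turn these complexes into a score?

The usual approach compares contact residues with other exposed residues and handles burial separately. That discards the difference between surface and core composition, which your AUC rewards, and an exposure term will not fully recover it.

Keep every non-contact residue in the background, however buried. Down-weight near-duplicate allergens, add pseudocounts, and calculate L(a) = log[p_epitope(a)/p_background(a)] for each amino acid.

Next, take each biological assembly with the Fab removed. Around every residue, sum L within Cα distance k, weighting a neighbour at distance d by 1 − 0.8d/k. Search 4 to 28 Å, expecting something near 22 Å.

Score residues as (1 − α) × sum + α × exposure, using the negated neighbour count in the side-chain half-sphere for exposure. Expect this addition to bring only about 0.01 AUC.

Fit the table, k and α inside training folds split by homology. When testing, drop an allergen's other known epitopes from the negatives, then average AUCs within families. Remember that a good score partly reflects finding surfaces, so the table is not pure antibody preference.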